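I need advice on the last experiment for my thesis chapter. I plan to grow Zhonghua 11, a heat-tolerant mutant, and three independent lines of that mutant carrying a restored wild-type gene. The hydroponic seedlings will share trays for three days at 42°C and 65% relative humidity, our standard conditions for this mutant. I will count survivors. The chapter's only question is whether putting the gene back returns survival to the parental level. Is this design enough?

Yes, it is. A second humidity becomes necessary when you want to explain why a line tolerates days of heat. Shoots dry out in this assay, and saturated air both improves the parent's survival and reduces a water-conserving mutant's advantage. You are asking whether restoring a gene reverses a phenotype in plants treated side by side. That comparison is valid whether the gene acts through water loss or through something else.

Confirm that the restored gene is expressed in each of the three lines. Randomize the positions of all five genotypes within replicate trays, use seedlings of the same age, and top up the solution daily. Keep your standard settings and state them in the methods. After ten days of recovery, score the plants without knowing their genotypes, and compare survival using trays as blocks.

Run it at 65% as planned. If the mutant outlives the parent and the restored lines fall back to the parent's level, conclude that the gene accounts for the phenotype.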